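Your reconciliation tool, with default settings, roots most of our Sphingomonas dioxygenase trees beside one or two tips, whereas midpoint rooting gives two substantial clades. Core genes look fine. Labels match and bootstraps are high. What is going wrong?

My best bet is that frequent transfer is misleading the reconciliation, because heavy transfer pushes its roots towards the tips. Sphingomonas dioxygenases often travel on plasmids, while vertically inherited core genes give a clear winner. Your midpoint roots are probably closer, since branch-length methods are much less affected by transfer.

Root the trees by minimal ancestor deviation (MAD), reconcile with that root fixed, and count transfers per leaf. Above roughly 0.05, or 0.1 for very reliable trees, keep the MAD root.

For five affected families, also score every rooting, including the midpoint one, and look for these causes in order:

- If many roots tie or differ by an event or two, the reported root is essentially arbitrary. Keep all the near-best roots, and don't reject MAD for a slightly worse score.
- If tip roots clearly win, cheap transfers may be letting wrong roots fit. With duplication at 2 and loss at 1, raise the transfer cost to 5. This tends to improve rooting even when transfer is common, but won't rescue transfer-rich families.
- If the same tips always win, check their alignment coverage, domains and closest database matches. Remove fragments or misassigned proteins and rebuild, but keep real divergent homologues, which could be correct outgroups.

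High bootstraps support the unrooted splits and say nothing about the root. Midpoint and MAD can both mislead when rates vary, so compare them with a related dioxygenase outgroup. If those agree, keep that root. Otherwise, try ALE, which estimates event rates but may also struggle with the root, and report only events that survive the alternative roots.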